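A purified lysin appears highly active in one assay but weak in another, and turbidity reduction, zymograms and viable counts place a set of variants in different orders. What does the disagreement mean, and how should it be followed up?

Usually it means the assays are measuring different things, and all may be right. Turbidity reports wall breakdown extensive enough to reduce light scattering. A zymogram reports hydrolysis of embedded, often dead cells after SDS and refolding, so it favours variants that refold well and is barely quantitative. Viable counts report killing, which can occur with little clearing, particularly when a cationic region damages membranes.

Conditions also reorder variants. Salt, pH, growth phase and incubation time all matter, and a tight binder may excel at low cell density yet turn over slowly in a dense suspension. With some lysins, an impaired variant lags for an hour or more before lysing cells, so it looks inactive in a short turbidity run yet normal in a late count.

I would first run turbidity and counts on the same suspension, using one buffer, one batch of log-phase cells and a twofold series of equimolar enzyme. Include wild type and buffer controls, sample at about 10, 30, 60 and 180 minutes, and repeat with independent preparations. Record turbidity until the slowest variant levels off, allowing at least three hours the first time. Compare lag and maximal rate separately at equal doses, since initial rates understate a lagging variant, and find the dose giving a three-log kill. Dilute immediately to limit killing after sampling, and check microscopically for chains or clumps, since breaking them up masks killing.

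If the rankings converge, conditions or timing were responsible. If killing still outstrips clearing, test a catalytically inactive mutant for nonenzymatic activity. Choose your lead by the assay closest to its intended use, which for an antibacterial means viable counts in the relevant medium, and keep zymograms for confirming which band is active.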